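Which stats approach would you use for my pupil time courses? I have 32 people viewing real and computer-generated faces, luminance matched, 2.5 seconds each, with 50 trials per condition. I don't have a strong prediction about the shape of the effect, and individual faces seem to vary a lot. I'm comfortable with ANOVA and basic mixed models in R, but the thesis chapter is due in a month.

I'd use a cluster-based permutation test for the time course, backed by one mixed model to check that the effect generalises across faces. Neither needs a predicted shape, and both should be doable in a week.

First interpolate blinks, downsample to 50 Hz and subtract each trial's baseline, using the 200 ms before onset. Fix your exclusion rules before comparing conditions, for example dropping trials with over 30% missing data.

For the cluster test, average each person's trials by condition and run paired tests across the full 2.5 seconds, with a two-sided cluster-forming threshold of p < .05 and 5,000 permutations. The clusterlm function in permuco handles this design. A significant cluster shows that the conditions differ, but its edges don't establish when the effect starts or stops.

That averaging ignores variation between faces, so a few odd ones could drive the result. For the mixed model, take each trial's mean over a window chosen in advance. I'd use the full 2.5 seconds, since responses to luminance-matched images can already differ within the first second. Fit this with lmerTest:

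`pupil ~ face_type + (1 + face_type | participant) + (1 | face)`

Give every image its own ID, and if the fit is singular, drop the random correlation first. Don't take the window from your significant cluster, because that's circular. If only the cluster test is significant, plot the means for each face and the difference curve to see whether you have a few unusual faces or a brief effect diluted by the window.

A GAMM, using bam in mgcv, is better if the shape itself becomes the question, but handling autocorrelation could eat your month. Growth curve analysis is more useful when you expect a particular shape.

For the chapter, show both condition curves and their difference with a 95% confidence band. Also compare gaze between conditions, since dwelling on darker regions such as the eyes can change pupil size even when overall luminance is matched.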